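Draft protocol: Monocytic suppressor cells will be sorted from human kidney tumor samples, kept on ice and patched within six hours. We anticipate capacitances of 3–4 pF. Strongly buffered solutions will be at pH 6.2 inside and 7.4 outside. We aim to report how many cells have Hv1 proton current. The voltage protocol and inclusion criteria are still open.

Comments: Your specimens lie at the small end of what the technique handles. A fixed quality bar removes faint but real signals first, and their removal then passes for absence. In brain scans recorded with EEG, for instance, the equipment can dim part of the image, so that software masks out real cortex and it looks inactive.

Amplitude and tail-reversal criteria could be your mask. Comparable mouse cells often give less than 100 pA, leak shifts their apparent reversal toward zero, and repeated long steps appear poorly tolerated. I suspect that you would undercount, although human cells need their own pilot.

1. Hold at −80 mV and apply two-second ramps from −60 to +150 mV every 10–15 seconds.
2. Check that each sweep is linear from −60 to −30 mV, subtract that line throughout, and read near +145 mV.
3. Identify the current by reversible shrinkage at bath pH 6.4, 6.2 and 5.7, then by block with 200 µM ClGBI.
4. Try tails in pilot cells before the blocker. If cells that pass step 3 fail on reversal or amplitude, leave those criteria out.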